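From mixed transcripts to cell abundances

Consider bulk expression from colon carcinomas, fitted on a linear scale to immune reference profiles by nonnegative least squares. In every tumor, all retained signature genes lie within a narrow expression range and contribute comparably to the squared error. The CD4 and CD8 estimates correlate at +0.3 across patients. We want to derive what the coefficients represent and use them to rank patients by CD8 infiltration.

First check whether extreme tumor genes control the fit. Transcripts add across cells, so Y = Xf + e for expression Y, references X, abundances f, and error e. Minimizing Σe² lets huge residuals dominate. Similar references constrain their summed coefficients better than their difference, so outliers can raise one while lowering the other. When r ≤ -0.3, this motivates repeatedly removing the union of each tumor's top signature gene and refitting.

Here no gene dominates, and r is positive. Keep every gene and rank patients by the existing CD8 coefficients, which represent relative abundance within this cancer.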